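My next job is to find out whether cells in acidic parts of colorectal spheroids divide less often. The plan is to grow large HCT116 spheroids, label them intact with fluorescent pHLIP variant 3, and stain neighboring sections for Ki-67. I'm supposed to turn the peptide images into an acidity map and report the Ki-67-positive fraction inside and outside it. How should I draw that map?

Everything depends on which cells enter the map. These spheroids label moderately in the outer 50 µm, dip at 50-100 µm and become much brighter in the core. The rim signal is nonspecific, so outlining everything fluorescent would mix surface cells into my acidic group and distort the Ki-67 comparison. I need K-pHLIP, the non-inserting control, which labels the rim about equally and leaves the core unlabeled.

1. I'll seed 750 cells per well in ultra-low attachment 96-well plates, in DMEM with 10% fetal bovine serum, and spin for 5 minutes at 600 rpm.
2. I'll use them at 4-7 days, when they are large but have little necrosis, which can interfere with labeling.
3. I'll start with 24 hours in 2 µM Alexa 568 pHLIP variant 3, giving separate spheroids a matching dose of Alexa 594 K-pHLIP. Both sets will get a fixable dead-cell stain.
4. I'll wash twice in PBS, fix in 4% paraformaldehyde, embed in OCT and cut 5 µm equatorial cryosections, saving adjacent sections for Ki-67.
5. I'll image with constant gain and exposure, then plot intensity against depth for both peptides.
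6. I'll inspect the cores. If they are viable and labeled only by pHLIP, I can continue. Signal that follows dead cells calls for younger spheroids. If both peptides label the core, I'll measure pH independently, and if it is dim, I'll vary size and incubation time.
7. I'll outline only regions labeled by pHLIP at depths where the control is unlabeled. Assigning pH numbers would take independent calibration, so the map will simply mark acidic regions.

Finally, I'll transfer those outlines to the adjacent sections and compare the Ki-67-positive fraction inside them with that in viable pHLIP-negative tissue, keeping the rim out of the acidic group.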